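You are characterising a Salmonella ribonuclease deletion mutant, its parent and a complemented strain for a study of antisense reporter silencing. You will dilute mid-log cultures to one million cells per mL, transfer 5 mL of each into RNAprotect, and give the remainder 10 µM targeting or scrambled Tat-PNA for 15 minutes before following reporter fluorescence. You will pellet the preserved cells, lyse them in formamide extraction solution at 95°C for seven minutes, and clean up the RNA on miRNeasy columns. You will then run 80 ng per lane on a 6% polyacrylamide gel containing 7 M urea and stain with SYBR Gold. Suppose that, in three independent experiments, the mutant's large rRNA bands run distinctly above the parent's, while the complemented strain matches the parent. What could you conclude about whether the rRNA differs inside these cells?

A ribonuclease can cut RNA in a living cell or in the tube after that cell breaks open. Either would give shorter rRNA in the parent, and complementation would restore either, since it puts the enzyme back into both the cell and the lysate. The complemented strain thus ties the pattern to the deleted gene, but I have to judge when the cutting happened from the handling.

Did the enzyme have an opportunity during extraction? The cultures go into RNAprotect before they are even pelleted, and lysis takes place in formamide at 95°C. There is no lysozyme incubation or other mild aqueous step in which an active nuclease could mingle with released ribosomes. The columns then remove protein. Cleavage extensive enough to shift the main rRNA bands cleanly, three times over, is very unlikely under those conditions. Heat can nick RNA chemically, but that would tend to produce smearing and would have no reason to follow genotype.

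The Tat-PNA cannot contribute, because the preserved cells were removed before it was added. Folding is also a poor explanation after hot formamide and electrophoresis in 7 M urea, and equal, light loads of column-cleaned RNA make salt or overloading effects unlikely. A 6% gel compresses long RNAs, so I wouldn't estimate sizes from it, but poor resolution is more likely to conceal a difference than to create a reproducible one.

A large shift also makes biological sense. Salmonella normally excises intervening sequences from its 23S rRNA, leaving fragments that stay together in the ribosome and separate on denaturation. A failure of that or another maturation step would leave longer molecules, although these bands alone don't identify the step or show that this enzyme acts directly.

I would conclude, with good confidence, that the rRNA differs inside the cells as a consequence of the deletion, most likely because the mutant retains longer, incompletely processed forms. Whether that affects translation or reporter silencing remains a separate question.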